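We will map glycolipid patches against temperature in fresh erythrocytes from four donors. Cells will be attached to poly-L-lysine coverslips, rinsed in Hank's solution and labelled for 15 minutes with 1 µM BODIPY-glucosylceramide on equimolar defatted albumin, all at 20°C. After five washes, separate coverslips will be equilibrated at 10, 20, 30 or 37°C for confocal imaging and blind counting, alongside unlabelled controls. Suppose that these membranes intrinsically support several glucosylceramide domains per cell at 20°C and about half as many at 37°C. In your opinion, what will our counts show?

The design gives a fair comparison across temperatures. Every coverslip is attached, labelled and washed under the same conditions, so the groups start with similar probe loading and similar exposure to polylysine. Using separate coverslips avoids cumulative bleaching, the unlabelled controls establish the background, and blind counting keeps expectations out of the scoring.

Since all the preparation takes place at 20°C, it is reasonable to ask whether patches counted at 37°C could be leftovers from the cooler handling. That would require the lipids to rearrange more slowly than the coverslips are equilibrated and imaged. Lipids in erythrocyte membranes diffuse at very roughly 0.1–1 µm² per second, so a molecule can cross a micrometre-sized patch in seconds and travel across the cell in a few minutes at most. The membrane is also rich in cholesterol, which suppresses the rigid gel phases that might be slow to disperse, and a short spell at room temperature is mild treatment for a red cell. The several minutes normally allowed for a chamber to reach a steady temperature should therefore also let the domains adjust. Those that are unstable at 37°C should disperse, leaving the ones that the membrane supports at that temperature.

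The counts should thus follow the behaviour you propose. Individual cells and donors will vary, so the comparison will be clearest between mean counts within each donor. The value at 30°C will probably be intermediate, although your supposition does not fix the shape of the curve or say whether the number rises further at 10°C.

I expect your counts to show several patches per cell at 20°C and about half as many at 37°C, for example six falling to three, with no comparable patches in the unlabelled cells.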